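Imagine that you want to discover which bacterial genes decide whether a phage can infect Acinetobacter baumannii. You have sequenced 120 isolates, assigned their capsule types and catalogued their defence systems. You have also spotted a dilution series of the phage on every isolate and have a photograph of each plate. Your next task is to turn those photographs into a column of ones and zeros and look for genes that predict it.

Most people would give plaques a one and everything else a zero, but some of those zeros may be hosts. In this organism, a phage that leaves a lawn intact, or merely clears it, can still reproduce on the same strain in liquid. Your analysis could then find genes for visible plaque formation, and you would announce them as genes for infection. Growth curves will not rescue you, since replication need not dent the optical density.

So earn your zeros. Leave the plaque formers aside, and ask whether each remaining isolate can keep the phage going against repeated dilution.

Here is the part to remember: you grow the phage with the doubtful strain, but you count it on a different one, where you know it plaques. Secure that indicator first, trying a mutant lacking capsule if you have to.

Then put overnight culture at one in a hundred into 6 ml of LB, with about 10^4 PFU/ml, in triplicate. Include a known host to show that the phage works, phage alone to show what carries over, and bacteria alone to catch prophages and inhibitors. Shake for three days at 37°C, transferring one part in a hundred daily. Before each transfer, and when you stop, filter a sample and titre it on your indicator.

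What if nothing replicates? After k transfers you have at most the starting titre over 100 to the power k. Two transfers leave one PFU per ml, and your 5 µl spot needs about 200. If phage remains detectable, far above carryover, and the controls are clean, it replicates in liquid. If it disappears while thriving on the known host, you have detected no infection. If it rises late or in just one tube, suspect a mutant and start again from stock.

Finally, run your association twice, once for plaque formation and once for replication shown by either assay. We do not know how often these disagree for a new phage, and the capsule explanation is unproven, so count the disagreements in your own collection.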